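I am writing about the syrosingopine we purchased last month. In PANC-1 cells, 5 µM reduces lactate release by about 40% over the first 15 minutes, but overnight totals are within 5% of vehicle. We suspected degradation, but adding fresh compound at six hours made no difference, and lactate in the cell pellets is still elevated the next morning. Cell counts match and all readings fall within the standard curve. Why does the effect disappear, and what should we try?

Most likely the compound is still working, and the cells have reached a new steady state. Partial transport inhibition makes lactate accumulate inside until the steeper gradient drives it out almost as fast as it is made. Overnight totals then reflect production, and the amount retained is tiny beside that in the medium. Your elevated pellet lactate fits this, and the failed top-up argues against degradation. Recovery needs glycolysis to tolerate lactate and varies between lines, so confirm it with a time course.

I would use initial efflux and intracellular lactate as your readouts. Add fresh medium containing vehicle or 1, 2.5, 5 or 10 µM syrosingopine, with matched DMSO, and sample at 5, 15 and 30 minutes, then 1, 4 and 24 hours. Rinse parallel wells quickly in ice-cold PBS and extract immediately to limit leakage. Export should recover as intracellular lactate plateaus. Dialysed serum will lower the background at early times. Track intracellular pH with cSNARF1, since higher doses can acidify cells and slow glycolysis directly. To check that permeability stays low overnight, load with 30 mM lactate, remove it rapidly with drug present, and look for a slower pH rise than with vehicle.

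Spare or increased transporter capacity may also contribute. Adding 100 nM AZD3965 tests for residual MCT1 activity, while an MCT1 and MCT4 blot would reveal overnight upregulation.

Sustained suppression may take near-total blockade, so if you need it, try AZD3965 with a selective MCT4 inhibitor such as MSC-4. If you want a functional consequence, combine syrosingopine with 1 to 5 mM metformin, which restricts mitochondrial NAD+ regeneration, and measure viability at 48 to 72 hours against each drug alone.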